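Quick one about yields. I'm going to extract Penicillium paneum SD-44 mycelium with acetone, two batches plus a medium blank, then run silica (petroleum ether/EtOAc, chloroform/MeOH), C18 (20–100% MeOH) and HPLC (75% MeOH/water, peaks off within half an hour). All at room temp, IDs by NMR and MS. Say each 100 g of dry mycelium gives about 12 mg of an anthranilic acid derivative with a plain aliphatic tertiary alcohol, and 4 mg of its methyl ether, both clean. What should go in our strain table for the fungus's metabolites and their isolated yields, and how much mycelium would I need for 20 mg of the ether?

A methyl ether alongside its parent alcohol makes me ask whether the methanol made it. For a plain aliphatic tertiary alcohol, though, that means forming a carbocation, which generally takes strong acid and often heat. Yours has no benzylic or allylic activation, and silica or aqueous methanol at room temperature is far too mild to convert roughly a quarter of it. Esterification of a free anthranilic acid group would also be negligible under those conditions, and NMR would distinguish an ester from the ether. With both batches agreeing and the medium blank clear, I'd list both compounds as fungal metabolites.

For SD-44, enter the tertiary alcohol at 12 mg per 100 g dry mycelium (0.12 mg/g, 0.012% w/w) and its methyl ether at 4 mg per 100 g (0.04 mg/g, 0.004% w/w), both as isolated yields. For 20 mg of the ether you need about 500 g of dry mycelium, which should also give about 60 mg of the alcohol.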